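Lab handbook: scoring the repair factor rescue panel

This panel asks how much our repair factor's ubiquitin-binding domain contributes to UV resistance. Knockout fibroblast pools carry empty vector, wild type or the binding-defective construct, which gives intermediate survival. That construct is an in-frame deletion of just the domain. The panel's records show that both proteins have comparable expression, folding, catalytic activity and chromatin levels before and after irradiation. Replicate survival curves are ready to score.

A hasty score can blame lost binding for harm done by a damaged domain left inside the protein. That risk arises with point mutants such as those in the Polη zinc finger, which can accumulate poorly on chromatin and rescue worse than a nuclear-targeted truncation. Our construct has no mutated domain left in it and reaches chromatin normally, so score it the ordinary way.

1. Normalize each curve to its own unirradiated wells, because pools can differ in seeding and growth.
2. Find the dose leaving 37% survival for each pool, so that all are compared at the same level of killing.
3. Using those doses, calculate (wild type − deletion)/(wild type − vector). Subtracting the vector in the denominator excludes resistance that the cells have without the factor.
4. Calculate this fraction separately for each independent experiment and give its mean and spread, because irradiation varies between days.
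5. Report it as the share of rescue lost on removing the domain. State that the other motifs were intact, since they may partly compensate.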